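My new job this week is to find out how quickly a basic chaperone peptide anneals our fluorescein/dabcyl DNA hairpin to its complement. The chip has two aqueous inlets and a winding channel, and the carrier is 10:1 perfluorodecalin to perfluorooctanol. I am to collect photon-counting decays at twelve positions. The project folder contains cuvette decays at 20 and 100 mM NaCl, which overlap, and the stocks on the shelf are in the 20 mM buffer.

Those overlapping curves tempt me to use the stocks as they are, but a cuvette has no oil interface. In these droplets, low salt can distort the hairpin decay, and I might read that as peptide activity. Raising the salt is the remedy, although the reason is unresolved.

So both syringes get 150 mM NaCl, 25 mM Tris at pH 7.5 and 0.2 mM MgCl2. I will work at 1 µM hairpin and dilute peptide and DNA before they meet, to avoid aggregates.

That salt level is not established for every hairpin. I therefore need matching droplet and cuvette lifetimes and amplitudes for hairpin and duplex, each with and without peptide. A mismatch means more salt in both, then a better surfactant if necessary. I must also check that the peptide still binds and that equilibrated samples stay constant across my twelve positions.

After that, distance over measured droplet speed gives time. I will extract the product fraction α from F = (1−α)F_start + αF_product, using fixed, normalised references and convolving with the instrument response.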